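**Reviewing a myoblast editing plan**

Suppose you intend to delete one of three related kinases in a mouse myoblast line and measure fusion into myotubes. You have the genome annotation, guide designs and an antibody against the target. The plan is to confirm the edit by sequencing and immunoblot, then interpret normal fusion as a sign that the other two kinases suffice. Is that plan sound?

It needs expression data for all three kinases. A wild-type human line can lack a family member, as HAP1 can lack FASTKD2, although findings differ between laboratories. In mouse myoblasts, treat this as a risk to check.

1. Test your unedited stock for each kinase by RT-PCR and immunoblot. An annotated gene may be unexpressed, in which case deleting it removes no protein and deleting its relative leaves two missing.

2. Include cells known to express each kinase, so that you can distinguish absence from a failed assay.

3. If the target is missing, first try an expressing stock or introduce the gene. If a relative is missing, try restoring it or report the gap, because an absent kinase cannot be credited with compensation.

4. Reblot the family and related machinery in clones beside the parent, since levels may shift after editing. Verify shifts by rescue or an independent clone.

Proceed as planned if all three are expressed and only the target changes. Otherwise, switch backgrounds or confine the claim to the one you measured.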